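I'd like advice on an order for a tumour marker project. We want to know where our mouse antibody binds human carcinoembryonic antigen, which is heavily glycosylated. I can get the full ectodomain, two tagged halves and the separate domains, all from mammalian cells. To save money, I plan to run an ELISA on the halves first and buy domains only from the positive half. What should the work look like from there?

Buy the domains from both halves now. A negative half is weak grounds for discarding what lies inside it. In spike ELISAs, an antibody can miss SARS-CoV-2 S1 while binding its N-terminal domain and the full trimer, even when both fragments come from HEK293 cells. Whether this extends beyond one pair of commercial preparations is unknown, but your panel will test it for your antigen.

Titrate against all constructs at equal molarity, both coated and captured by their tags. Include control antibodies that recognize each domain and its half, although they cannot vouch for access to your epitope. Move to capture if it recovers a missing signal.

If your antibody is glycan-reactive, remove the positive domain's glycan sites singly. Candidates are those whose loss lowers binding against the unmutated domain while a conformation-sensitive control still binds. Some removals may raise binding.

Repeat the candidate knockouts in the full ectodomain, where the answer can differ, and run competition there with mapped antibodies. Name the domain only if those two results support it.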